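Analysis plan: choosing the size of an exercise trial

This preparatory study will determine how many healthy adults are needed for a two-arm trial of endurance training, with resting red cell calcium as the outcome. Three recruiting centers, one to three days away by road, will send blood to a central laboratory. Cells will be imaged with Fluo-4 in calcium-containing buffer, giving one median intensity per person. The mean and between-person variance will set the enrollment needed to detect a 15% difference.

Both inputs depend on sample handling. At room temperature, heparin or EDTA blood from healthy people develops an elevated resting Fluo-4 signal within three days. Unequal journeys could thus distort the mean, the variance and the enrollment target. The elevation may involve calcium, dye behavior or both.

1. Default handling. Centers will fill 9 mL citrate-phosphate-dextrose-adenine (CPDA) tubes to nominal volume and keep the whole blood at 4 ± 1°C. Imaging will follow promptly, at most 72 hours after collection.

2. Local verification. Because results are not uniform across laboratories, CPDA and heparin blood from several donors will first be held at 4°C and 22°C for the longest expected journey, with periodic shaking. Fresh heparin blood from those donors will be loaded, equilibrated and imaged identically in the same session.

3. Read time. Cells moved from CPDA into calcium-containing buffer often undergo a temporary calcium overload, so verification will include a time course. If the signal overshoots, we will try a fixed reading time on the plateau, a reasonable but unproven remedy.

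4. Acceptance. For each donor and condition, we will calculate (stored − fresh)/fresh. These differences, including their scatter, must be small relative to 15%, and hemolysis must remain close to fresh levels. Passing shows that the reading is preserved. It neither explains why nor demonstrates normal calcium handling.

5. Calculation. Using only samples that met the accepted time and temperature limits, we will estimate the mean m and between-person standard deviation s. For 80% power at a two-sided 5% level, each arm needs approximately 16 × s²/(0.15 × m)² participants.

6. Decision. This study and the trial will share one handling procedure. It will be cold CPDA unless that fails verification, in which case a passing condition will replace it. If all fail, we will shorten transport and verify again, or image at the centers.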